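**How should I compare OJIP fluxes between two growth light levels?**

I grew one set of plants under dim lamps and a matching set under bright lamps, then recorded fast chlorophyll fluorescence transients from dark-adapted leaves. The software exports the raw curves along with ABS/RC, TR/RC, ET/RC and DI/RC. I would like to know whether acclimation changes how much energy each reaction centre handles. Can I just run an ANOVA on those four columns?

**Best answer:** Correct them for connectivity first. Those columns assume that photosystem II units work independently. When closed centres pass excitation to open neighbours, the initial rise flattens and all four fluxes come out too low. Growth light can alter this sharing enough to create or reverse a treatment difference.

From each raw curve, take the fluorescence at 50, 100 and 300 µs, at 2 ms (FJ) and at the maximum (Fm). Then calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Make sure the exported fluxes use F50 as their origin, and multiply each by that curve's own 1 + C. Inspect curves with negative or extreme C, since early noise matters greatly.

Run your ANOVA on both versions and report both. If an effect disappears or flips, say that it depends on the connectivity model, because this interpretation of the curvature is still debated.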